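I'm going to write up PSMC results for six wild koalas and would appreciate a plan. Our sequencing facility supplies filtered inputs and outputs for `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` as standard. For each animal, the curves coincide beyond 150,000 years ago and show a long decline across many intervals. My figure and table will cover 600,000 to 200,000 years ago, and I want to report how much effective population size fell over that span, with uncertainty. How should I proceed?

Use the default output, `"4+25*2+4+6"`, for all six animals. The choice of pattern becomes a problem when a conclusion rests on the recent end of a koala curve, where regrouping the first intervals can add or remove a narrow spike. Your window lies wholly where the curves already coincide, and the youngest intervals enter neither your figure nor your table. The ordinary analysis is all you need.

1. Choose a mutation rate per site per generation, μ, and a generation time, g. Use the values behind the facility's time axis so that your window stays the same, and cite their sources.

2. Scale the final iteration of each output. With the usual 100-base bins, N0 = θ0 / (4 × μ × 100). Interval k begins 2 × N0 × t_k × g years ago, and its effective size is N0 × λ_k.

3. For each koala, read off the sizes in the intervals containing 600,000 and 200,000 years ago. The percentage decline is 100 × (1 − younger size / older size).

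4. Cut each input into segments with `splitfa`, and run 100 bootstrap replicates with `psmc -b`, using the same settings as the default run.

5. Scale each replicate and calculate its decline in the same way. Take the 2.5th and 97.5th percentiles as that animal's confidence limits.

6. Plot the six curves over your window on a logarithmic time axis, with the bootstrap curves drawn faintly behind them.

7. Give each animal a row in the table, showing its two sizes, its percentage decline and the confidence limits.

8. In the methods, record the software version, filters, full command, μ and g.

Then report the result as a long decline in effective population size between 600,000 and 200,000 years ago, quoting the range across your six koalas.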